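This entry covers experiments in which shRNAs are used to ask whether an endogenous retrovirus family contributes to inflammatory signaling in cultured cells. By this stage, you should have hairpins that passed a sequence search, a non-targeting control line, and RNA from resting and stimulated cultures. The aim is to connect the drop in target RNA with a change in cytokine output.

1. Select about five additional expressed families, including distant ones. Knockdown might lower them through interferon or NF-κB feedback, which sequence searches miss.
2. Quantify them beside the target in both conditions, because evidence for this spread is thin and your cells may differ.
3. Compute 2^(−ΔΔCt) using reference genes and the control line. Require confidence intervals that exclude a meaningful decrease before declaring specificity among those tested, since noise can hide losses.
4. If others decline, assign the phenotype to reduction of several families, because the target's own share remains unknown.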